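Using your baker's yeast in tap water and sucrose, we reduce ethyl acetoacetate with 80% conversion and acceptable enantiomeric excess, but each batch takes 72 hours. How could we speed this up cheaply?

Try doubling the yeast per gram of ketoester and holding the mixture at 30 to 32 °C with good stirring. Let it ferment with sucrose for 30 to 60 minutes first, then add the substrate in four to six portions, since high concentrations inhibit the cells and can lower the enantiomeric excess. Top up the sugar to sustain cofactor regeneration, and keep the vessel vented.

Run this in a small flask beside your current recipe, checking conversion at 8, 24 and 48 hours. You may find the original already plateaus well before 72 hours. Recheck enantiomeric excess before scaling up.

If it stalls, bring the pH back to about 5 and add fresh yeast. Extra biomass worsens emulsions, so filter through Celite and wash the cake before extracting.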